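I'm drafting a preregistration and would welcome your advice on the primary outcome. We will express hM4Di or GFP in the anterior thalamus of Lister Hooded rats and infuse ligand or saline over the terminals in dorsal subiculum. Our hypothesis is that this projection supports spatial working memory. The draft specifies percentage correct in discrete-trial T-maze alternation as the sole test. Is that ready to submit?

Not yet. Ordinary alternation misses the deficit from inhibiting this projection, whereas rotating the maze reveals it, whether or not reliance on the arms' own cues explains the difference.

Pretrain stationary and rotated versions on a cross maze, matching delay and handling. Between sample and choice, remove the rat and turn the maze unpredictably by 90° or 180° in either direction. Always start from room south, block north, and reward the room location opposite the sample.

Counterbalance both versions, and register the virus-by-drug interaction on rotated trials as your primary test.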